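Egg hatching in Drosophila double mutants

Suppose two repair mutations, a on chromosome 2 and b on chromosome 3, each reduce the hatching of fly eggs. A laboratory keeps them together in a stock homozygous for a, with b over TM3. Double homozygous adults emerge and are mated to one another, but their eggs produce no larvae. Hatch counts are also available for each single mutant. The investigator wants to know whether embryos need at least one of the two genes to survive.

The usual approach treats these parents as representative of their genotype because they no longer carry TM3. Its flaw is that genotype and stock history have never been separated, and collecting more eggs cannot separate them. In C. elegans, some double mutants appear completely lethal when derived through one balancer but are partly viable through another. That evidence is narrow, its cause is unknown, and it does not establish any such effect for TM3. The following steps test the matter in your own flies.

1. Outcross both mutations at least four times to a common background.
2. Build the genotype by a second route. This is the step that matters most. Keep b homozygous and balance a over CyO, without passing through TM3. If that stock is too sick, cross unbalanced heterozygotes and identify double homozygotes by genotyping.
3. From each route, collect first-generation homozygous males and virgin females. Mate them under matched conditions, and confirm that the eggs are fertilized.
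4. Calculate viability as eggs hatched divided by eggs laid, keeping the routes separate.
5. Multiply the single-mutant viabilities to obtain the expectation under independence. For example, 0.8 × 0.5 predicts 0.4. A value well below the product indicates a synthetic reduction, even if some eggs hatch.
6. Separately, try to maintain the double homozygotes without a balancer for several generations, and genotype the survivors. A continuing line is direct evidence against complete lethality.
7. Repeat with a second allele to make a background suppressor less likely.

If the routes disagree, report both, and favor the one supported by propagation and the second allele. If both give zero, complete lethality becomes a well-supported conclusion. While only the original result exists, state that no eggs hatched from homozygotes derived from the TM3 stock, and that the balancer may contribute.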